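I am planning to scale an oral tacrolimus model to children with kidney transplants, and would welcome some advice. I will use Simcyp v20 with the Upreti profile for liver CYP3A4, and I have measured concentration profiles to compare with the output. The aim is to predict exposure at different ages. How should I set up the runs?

Choose the intestinal maturation curve yourself. In v20, selecting Upreti for the liver leaves gut CYP3A4 at the adult level, and that combination overpredicts oral tacrolimus AUC about twofold in these children. Copy the liver's ontogeny parameters into the gut. This removes most of the AUC bias, though peaks stay high and troughs come out somewhat low. Results differ between labs, so hold the liver fixed, run both gut settings, and compare AUC, peak and trough with your measurements across age. Make Upreti in both organs your starting model.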